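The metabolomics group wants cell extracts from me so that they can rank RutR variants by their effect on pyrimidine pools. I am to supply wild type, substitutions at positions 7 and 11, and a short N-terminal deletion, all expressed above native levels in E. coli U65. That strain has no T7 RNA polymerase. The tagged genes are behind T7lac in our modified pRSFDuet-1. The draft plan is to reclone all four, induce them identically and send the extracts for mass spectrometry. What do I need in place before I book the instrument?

First I need to immunoblot an IPTG series from the plasmids I already have. Modified pRSFDuet-1 produces RutR in U65 at above-native levels that follow the inducer dose, despite the missing T7 polymerase, so the recloning could be wasted effort.

I will grow the wild-type construct at 0, 3, 10, 100 and 1000 µM IPTG, harvest at OD600 0.6, and run it beside an empty vector, normalizing to total protein. For a native reference I need a strain with the same tag on the chromosomal gene. A graded, sufficient signal means I keep the plasmid. A flat one will do only if its level suits the experiment. No signal, too little, or too much without IPTG sends me to another promoter or vector.

Then every variant goes on a blot. Identical induction will not give identical amounts: in this strain and plasmid, substitutions at 7 and 11 reduce RutR, and a short N-terminal deletion leaves no detectable protein. The deletion could look like the empty vector in the metabolite data and be ranked as inactive when the protein was simply missing.

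For each weak variant, I will use 1 mM IPTG and titrate wild type at 0, 3, 5, 10 and 15 µM, picking the dose with a similar band. That kind of matching is workable, though it has not been shown to beat subcloning, and my blot must show whether these particular variants can be matched. Each chosen dose gets its own empty-vector extract, so that any effect of IPTG on the metabolites shows up. Uninduced cells cannot stand in as a protein-free sample.

If the deletion stays invisible, I will try BL21 (DE3), where it can be made, and compare it with wild type in that same host. I will book the instrument once I have pairs of similar abundance, and send only those for ranking.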